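A blocker that acts on two things reports their combined effect under one name. That is what I take from my reading on blood clots. GsMTx-4 is used to inhibit force-sensitive channels, but it also weakens the platelet ATP receptor P2X1. Both promote clotting, so comparing drug with vehicle makes force sensing look more important than it is.

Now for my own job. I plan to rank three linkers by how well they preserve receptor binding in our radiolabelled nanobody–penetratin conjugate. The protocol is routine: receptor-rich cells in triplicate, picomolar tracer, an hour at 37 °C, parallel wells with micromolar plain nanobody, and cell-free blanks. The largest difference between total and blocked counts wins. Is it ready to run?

My total and blocked wells amount to vehicle and drug. The receptor is the named target, and sticking elsewhere on the cell could be my P2X1. If the competitor reduces both, I might choose the stickiest construct and call it the best targeted. My blanks only tell me about plastic.

The risk is real, though the evidence is thin. Plain nanobody can displace some penetratin conjugate from nominally receptor-negative cells, probably because the nanobody helps it adhere. I can't even write "at least this much is specific".

So it isn't ready. Platelet workers can block their second process with another drug, but I have none, and must measure mine. For each linker I'll add matched knockout cells, with and without competitor. The correction is unvalidated, so I'll distrust close finishes, but I'll rank on the receptor-rich drop minus the knockout drop, carrying all four errors through.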